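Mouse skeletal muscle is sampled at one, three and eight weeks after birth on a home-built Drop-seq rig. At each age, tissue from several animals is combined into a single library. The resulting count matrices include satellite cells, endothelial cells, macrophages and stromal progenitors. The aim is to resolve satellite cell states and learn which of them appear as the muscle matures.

A measured count reflects both what a cell contained and how its library was made and read. For one gene, write approximately:

observed log2 change between ages = biological change in that cell type + library effect.

Within satellite cells alone, the terms cannot be separated, and PCA responds to their sum. However, the first term usually varies among lineages, while the second is shared. A shift repeated in unrelated lineages therefore points toward the library.

Nothing in this equation restricts the library effect to mitochondrial or ribosomal genes, so conventional lists can miss it. In mouse droplet data, Cmss1 and Cdk8 sometimes behave this way, on observational evidence. Exclude them alongside Gm42418 and Malat1.

To find others, take each pair of libraries, compute the change within every major lineage, and flag genes beyond 1 everywhere or below -1 everywhere. Maturation can also act across lineages, so spare coherent programs. Withhold the remaining genes from the satellite cell variable features, preserving counts, and check which states survive reclustering. Separating age from batch conclusively requires replicate libraries at each age.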